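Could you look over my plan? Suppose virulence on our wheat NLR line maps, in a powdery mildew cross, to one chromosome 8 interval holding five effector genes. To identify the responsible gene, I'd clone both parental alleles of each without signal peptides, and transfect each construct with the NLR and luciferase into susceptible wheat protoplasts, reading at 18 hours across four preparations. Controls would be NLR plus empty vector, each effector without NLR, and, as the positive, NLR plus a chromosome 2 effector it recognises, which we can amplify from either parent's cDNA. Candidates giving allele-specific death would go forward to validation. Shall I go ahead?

Your positive control tells us something about the cross. The NLR recognises a chromosome 2 effector, and you can amplify it from either parent's cDNA. Taking that at face value, the virulent parent expresses a recognised effector and still infects the NLR line.

Testing candidates one at a time with an NLR comes from the simple gene-for-gene case, where virulence means that the recognised effector has been lost, silenced or altered. The mapped locus then encodes the trigger, and its avirulent allele kills protoplasts. Here, losing a second trigger on chromosome 8 would not readily explain virulence, because the chromosome 2 trigger would remain. And if a difference in the chromosome 2 gene itself were responsible, virulence should have mapped there.

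The more natural reading is that chromosome 8 carries a suppressor of recognition, active in the virulent parent. In that case, none of your ten constructs would cause death with the NLR alone. The positive control would work, the toxicity controls would look clean, and you would discard the right gene. Four preparations and an 18-hour reading are reasonable, but replication cannot reveal suppression when there is nothing to suppress.

A second recognised effector remains possible, for instance if the chromosome 2 protein is too scarce during infection to trigger resistance. Your existing combinations cover that possibility, so they are worth keeping.

I would go ahead with the cloning, but add to the same experiment each candidate allele together with both the NLR and the chromosome 2 effector. Compare these with the NLR and that effector plus empty vector, at equal total DNA, and look for restored luciferase. Take forward any candidate that rescues the signal, even if both alleles do so, since the parents could differ in how strongly they express a suppressor, and your construct's promoter would erase that difference.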